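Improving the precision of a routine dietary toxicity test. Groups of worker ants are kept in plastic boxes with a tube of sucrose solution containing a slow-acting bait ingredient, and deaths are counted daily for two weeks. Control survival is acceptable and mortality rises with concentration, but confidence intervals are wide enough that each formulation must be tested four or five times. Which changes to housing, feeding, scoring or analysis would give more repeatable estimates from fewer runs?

The biggest gain usually comes from blocking by colony, since colonies often differ greatly in susceptibility. Split each of five or six colonies across every concentration, test formulations side by side, and include a reference bait in each run. More boxes of 20 to 30 workers beat a few large ones, because nestmates share food and do not die independently.

Next, reduce variation in intake. Use similarly sized foragers, standardise the colony diet, and acclimatise groups for two days, including a final 24 hours with water only. Offer bait for a fixed 24 to 48 hours, then plain sucrose, weighing tubes against evaporation blanks to detect avoidance. If continuous exposure is required, renew bait every two days and check for settling. Provide separate water and a moist nest tube, hold temperature within a degree, and randomise box positions.

Score blind at the same hour, define death as no response to prodding, and remove corpses daily.

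Use five or six concentrations spanning roughly 10 to 90% mortality on a preselected day. Fit a binomial mixed model with colony, run and box effects, and report potency relative to the reference, which cancels much of the drift between runs. If speed of kill matters, use a mixed survival model. Fitting your existing data first will show where extra replication would help most.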